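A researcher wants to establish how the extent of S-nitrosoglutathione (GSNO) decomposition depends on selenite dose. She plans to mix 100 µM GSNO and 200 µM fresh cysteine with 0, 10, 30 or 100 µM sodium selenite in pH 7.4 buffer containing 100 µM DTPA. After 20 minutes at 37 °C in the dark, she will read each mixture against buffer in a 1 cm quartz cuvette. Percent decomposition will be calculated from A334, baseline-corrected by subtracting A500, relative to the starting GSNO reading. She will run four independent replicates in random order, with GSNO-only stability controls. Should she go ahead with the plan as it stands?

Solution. Start with the size of the signal. GSNO has an extinction coefficient near 900 per molar per centimetre at 334 nm, so 100 µM gives an absorbance of about 0.09. That is measurable, but a stray 0.01 shifts apparent decomposition by eleven percentage points. Light and trace copper should contribute little, given darkness, DTPA and the stability controls. Cysteine will accept some nitroso groups, forming S-nitrosocysteine with a similar spectrum, but that exchange also occurs in the zero-selenite reference.

Selenite's own products are harder to dismiss. Thiols reduce it through selenotrisulfides to elemental selenium, consuming about four thiols per selenium. The cysteine present could therefore yield up to 50 µM selenium as a colloid, which absorbs and scatters in the near ultraviolet. Even an effective extinction coefficient of 1,000 per selenium atom would make 30 µM contribute 0.03, a third of the starting signal, without obvious cloudiness. This would be counted as surviving GSNO and would vary with dose.

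Subtracting A500 removes a flat offset, whereas colloidal selenium attenuates much more strongly at 334 nm than at 500 nm. Most of the interference would remain, and neither buffer blanks nor randomised replicates would expose it. Cysteine and selenite blanks could reveal it, but would not reliably correct it, because GSNO changes thiol consumption and hence the amount and size of the particles.

She should change the readout before proceeding. How much colloid forms in twenty minutes is uncertain, but I consider the risk of a flattened or distorted dose curve high. She should keep the incubations and quantify the resolved GSNO peak by reversed-phase HPLC, comparing each dose with the zero-selenite mixture. At twenty minutes she should quench free thiols with N-ethylmaleimide, then chill and filter for injection, confirming with a GSNO spike into a quenched top-dose sample that recovery holds through the wait.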